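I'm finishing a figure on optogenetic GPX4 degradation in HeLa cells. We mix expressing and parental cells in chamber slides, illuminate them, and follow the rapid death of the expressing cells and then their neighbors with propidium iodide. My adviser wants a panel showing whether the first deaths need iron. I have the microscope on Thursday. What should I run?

Cells that abruptly lose GPX4 appear to die using internal iron, which deferoxamine reaches poorly. Even given hours ahead, it may protect only their neighbors. Use 100 µM 2,2′-bipyridyl, which crosses membranes, from before illumination until the last frame. Locate expressing cells before their tag vanishes, and score them apart from parental cells against matched DMSO controls. Their rescue supports iron dependence even if deferoxamine fails. Not every lab sees this split, so give one chamber 100 µM deferoxamine to check, and keep a bipyridyl slide dark to assess toxicity.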